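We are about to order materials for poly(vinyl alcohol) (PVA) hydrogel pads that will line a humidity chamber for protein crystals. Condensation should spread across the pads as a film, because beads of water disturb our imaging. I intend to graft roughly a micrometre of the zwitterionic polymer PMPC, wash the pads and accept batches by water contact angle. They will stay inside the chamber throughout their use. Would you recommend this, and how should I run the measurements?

Grow the thick layer you have planned, because that is what gives PVA excellent wetting. A coating just nanometres deep would leave water behaving much as it does on the untreated pad.

The reason people sometimes keep PMPC short is scarring. When PVA is implanted in the mouse abdominal cavity, a micrometre coating produces capsules several times thicker than bare gel does, and a nanometre coating prevents them at 40 days. Choosing by contact angle goes wrong there because the real goal is a quiet tissue response. Your pads will spend their working life in a chamber, with no immune system to react to any feature of the surface. Water spreading is itself your goal, so contact angle is the appropriate test.

After grafting, wash the pads thoroughly and let them equilibrate in water. Remove excess surface liquid the same way each time, apply droplets of a fixed volume at several positions, and read the angles after a fixed delay. Accept the batches on which water spreads flat, and fit them in the chamber.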